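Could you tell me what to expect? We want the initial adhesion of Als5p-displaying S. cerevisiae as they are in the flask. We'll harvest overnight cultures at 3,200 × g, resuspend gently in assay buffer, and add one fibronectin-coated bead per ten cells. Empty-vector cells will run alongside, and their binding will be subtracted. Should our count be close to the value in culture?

Most people would ask about nonspecific sticking to beads, but your empty-vector subtraction covers that. My concern is that the cells are physically worked on just before you measure them. Living material can change during preparation, and the change then passes for a native property. Young neurons filled with dye in brain slices, for instance, can show fewer synaptic spines than those fixed in the intact brain, possibly because the procedure makes spines retract.

Your equivalent is the harvest, though this error runs upward: force activates Als5p, probably by clustering it. You would credit the culture with stickiness acquired at the bench.

Your count will probably be too high, since a single spin and gentle resuspension can raise initial binding about 1.7-fold, though the factor may differ with your beads and buffer. Instead, grow the yeast in medium buffered at pH 5.5, pipette it slowly into the assay tubes, and shake with beads at 170 rpm for no more than ten minutes. Trust a buffer exchange only if a mock version, using the culture's own medium, matches unspun cells.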